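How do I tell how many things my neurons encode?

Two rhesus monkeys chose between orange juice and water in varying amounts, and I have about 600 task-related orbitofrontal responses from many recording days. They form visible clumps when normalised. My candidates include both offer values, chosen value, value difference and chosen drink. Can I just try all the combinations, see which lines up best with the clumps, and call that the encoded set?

That search is useful for ranking combinations of a given size, but the overall winner will probably be incomplete. Your value variables correlate, and the monkeys' preferences move between days, so one clump may contain two kinds of response.

Once you have confirmed the clumps against category-free simulations, get partition U from spherical k-means on centred, unit-length responses plus their negatives. Get V by giving each response to its closest signed candidate in a subset. Then calculate adjusted mutual information:

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]).

MI is mutual information, E[MI] is its chance expectation, and H is entropy. Repeat across cluster counts and publish the top subset for each number of variables.

Choose among those numbers using prior evidence or regression, where every added variable must explain at least 5% more of your responses. Don't be surprised if AMI peaks around two while regression wants around four. That expectation has a narrow basis, so check it on artificial data with your own correlations, noise and preference shifts.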